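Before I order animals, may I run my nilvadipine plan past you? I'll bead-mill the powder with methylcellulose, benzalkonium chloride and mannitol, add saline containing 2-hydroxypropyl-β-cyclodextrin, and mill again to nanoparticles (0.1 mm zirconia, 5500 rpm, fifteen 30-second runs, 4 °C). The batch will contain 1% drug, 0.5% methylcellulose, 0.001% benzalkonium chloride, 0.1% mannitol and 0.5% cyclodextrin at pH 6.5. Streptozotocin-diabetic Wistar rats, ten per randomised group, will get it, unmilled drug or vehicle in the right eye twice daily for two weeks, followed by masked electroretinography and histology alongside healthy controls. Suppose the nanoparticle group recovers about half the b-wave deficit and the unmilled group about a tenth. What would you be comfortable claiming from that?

If I imagine this conclusion turning out wrong despite clean controls, I first look inside the bottle. The particles could aggregate or settle over two weeks, and none of the animal controls would reveal it. However, particles of roughly 100 nm settle only a fraction of a millimetre a day, methylcellulose helps keep them apart, and nilvadipine's low solubility limits ripening. Substantial deterioration would also tend to shrink the advantage over unmilled drug, so it is a poor explanation for the supposed benefit. Sizing and assaying drops on the first and last days would document this cheaply.

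The unmilled suspension is more likely to settle. If it delivered only a small fraction of its nominal dose, I could mistake underdosing for poor absorption. That would require a large, persistent error, which resuspending both bottles immediately before each dose should prevent.

I also ask how the drug reaches the retina. Assuming a 5 to 10 µL drop, each rat receives roughly 0.1 to 0.2 mg daily, some of which drains through the nose and can enter the circulation. A systemic contribution is possible, but it would change my account of the route without undoing the benefit. Recording the left eye as well would help distinguish them.

I would be comfortable claiming that the topical nanoparticle formulation lessens the b-wave deficit in streptozotocin-diabetic rats by about half over two weeks, and outperforms unmilled drug at the same nominal dose, provided the direct comparison between those groups supports it. The tenth seen with unmilled drug may be indistinguishable from vehicle. Better delivery is the likeliest explanation, though I would need retinal drug levels to demonstrate it, supportive histology to claim structural protection, and a washout to claim lasting benefit. I see no reason here to hold off ordering the animals.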